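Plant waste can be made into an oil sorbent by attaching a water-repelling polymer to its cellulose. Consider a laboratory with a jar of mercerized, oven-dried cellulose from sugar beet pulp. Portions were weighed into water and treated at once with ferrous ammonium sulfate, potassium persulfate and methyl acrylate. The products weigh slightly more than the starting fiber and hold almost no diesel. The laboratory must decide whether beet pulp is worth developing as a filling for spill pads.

Most chemists would first repeat the reaction under nitrogen, since oxygen inhibits many radical polymerizations. With this initiator, in a flask under a condenser, expect little benefit. The stronger suspect is the dry fiber. Drying probably closes its pores and hides the grafting sites, even after mercerization. Reswelling can raise grafting from a few percent to 80% or more, so remake the product before judging the feedstock.

1. Stir 0.5 g of dry fiber slowly in 100 mL of water for 24 hours at room temperature. This is the step the laboratory lacked.
2. Leave the fiber in that water, in a flask fitted with a condenser, under air in a fume hood.
3. Warm to 40 °C, add equimolar ferrous ammonium sulfate and potassium persulfate, and stir for 10–15 minutes. Begin with a few millimolar of each and adjust by trial.
4. Slowly add distilled methyl acrylate to 0.24 mol/L and hold at 55–65 °C for two hours.
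5. Wash with water, remove homopolymer by Soxhlet extraction with acetone for 72 hours, and dry.
6. Calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass.
7. Confirm that a second extraction removes nothing more and that the infrared ester band near 1735 cm⁻¹ has grown relative to the mercerized fiber, whose hemicellulose also absorbs there.

These conditions rest on limited evidence and may shift with the fiber. Run soaked and unsoaked portions in replicate, lengthening the soak until grafting levels off. If it remains low, examine temperature, persulfate dose and reaction time before trying nitrogen. Keep the water-to-fiber ratio fixed, and do not assume that less iron will help.

Only then measure diesel uptake. Lightly grafted fiber may hold practically none, whereas fiber grafted to around 90% may hold several times its own weight.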